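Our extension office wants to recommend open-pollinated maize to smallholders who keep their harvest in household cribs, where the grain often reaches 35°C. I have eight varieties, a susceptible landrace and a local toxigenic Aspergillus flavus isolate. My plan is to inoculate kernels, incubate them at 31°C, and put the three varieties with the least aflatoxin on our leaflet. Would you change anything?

Add a matching set at 35°C. Maize that resists at 31°C can become as contaminated as a susceptible landrace there, while still bearing few spores. That is known for just one accession and one isolate, but yours may not be exempt.

Incubate intact living kernels for five days, with three flasks per variety at each temperature, including your susceptible landrace. Measure aflatoxin itself. How well flasks predict cribs remains unsettled, so shortlist for storage testing the varieties that stay low at 35°C while the landrace stays high, and leave off any that climb sharply toward it.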